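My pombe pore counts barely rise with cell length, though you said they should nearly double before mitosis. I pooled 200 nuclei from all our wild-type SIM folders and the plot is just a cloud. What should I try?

My best bet is that pooling sessions and tags is hiding the trend. SIM counts in pombe vary between sessions and between tagged nucleoporins, even equally bright ones.

1. Replot by session and tagged nucleoporin. Slopes within groups would point to batch or marker differences. To pool them, divide each count by its group's mean over a shared length range.
2. Remove binucleate and septated cells, which are longest but have newly halved nuclei.
3. Check your length range. Doubling spans the whole nuclear cycle, so expect less, perhaps 1.5-fold, across mononucleate cells.
4. Plot nuclear surface area against length. If that's flat too, check pixel sizes and cell-to-nucleus matching. If area rises but counts don't, inspect overlays for merged pores, bleaching or truncated stacks.

If it's still unclear, image about 60 mononucleate cells of one strain in one session, spanning 7 to 14 microns. Measure total nuclear rim intensity in widefield too, since merging doesn't affect it.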